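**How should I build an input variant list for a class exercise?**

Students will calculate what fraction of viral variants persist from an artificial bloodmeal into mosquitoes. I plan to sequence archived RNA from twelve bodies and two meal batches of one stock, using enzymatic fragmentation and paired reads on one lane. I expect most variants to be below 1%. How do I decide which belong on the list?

**Best answer**

Your list will consist of scarce departures picked out of an enormous number of normal bases. In any such search, a tiny error rate gets enough opportunities to supply many of the hits. Yeast geneticists meet this when short runs of markers suggest that one parent's sequence has been lost, yet some runs are false, probably through genotyping mistakes.

False entries on your list would be missing from the mosquitoes, and your students would report the loss of variants that never existed.

The particular thing to know is that some bloodmeal batches yield surplus low-frequency G>U calls, probably because guanine oxidises in blood. Avoiding acoustic shearing can't prevent damage that precedes library preparation. The evidence is thin, so let your data decide.

Call each sample separately at matched depth, then tabulate all twelve substitution types in genome orientation, with G>U apart from C>A. Compare both meals with the co-sequenced bodies. If the spectra agree, keep the calls. If scattered, rare G>U calls are enriched only in a meal, build the list from an unaffected batch or from the stock itself.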